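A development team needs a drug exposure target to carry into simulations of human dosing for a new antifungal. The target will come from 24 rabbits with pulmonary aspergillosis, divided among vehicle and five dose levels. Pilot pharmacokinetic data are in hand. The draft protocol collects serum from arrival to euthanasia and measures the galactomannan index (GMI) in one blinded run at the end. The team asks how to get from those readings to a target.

A reading arises from antigen released by the infection, F(t), plus whatever background the rabbit already carries, B. With an assay ceiling C, roughly:

GMI(t) = min(C, B + F(t)).

Treatment lowers only F. When B is small, GMI follows the drug's effect. Some uninfected rabbits, however, stay above 3, so even F = 0 looks like failure. Subtracting B leaves min(C − B, F), which shrinks toward zero as B approaches C, whatever the drug does.

The target comes from E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, exposure X, half-maximal exposure X50, and slope H. High-background rabbits keep the response E elevated at effective exposures, tending to inflate the target and hence the human dose.

B must therefore be small by selection. Assay during acclimatization, confirm positives, and replace persistent ones. Repeat within a day before inoculation, and read the results before randomizing.

If a fraction p fail, enrolling 24 takes 24/(1 − p) rabbits on average. Because p is poorly known, estimate it from your first batch.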